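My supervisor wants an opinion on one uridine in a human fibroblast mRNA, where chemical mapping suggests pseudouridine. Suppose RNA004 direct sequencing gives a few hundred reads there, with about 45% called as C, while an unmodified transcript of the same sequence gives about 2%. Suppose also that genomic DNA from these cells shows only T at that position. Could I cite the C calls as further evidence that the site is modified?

I have to be careful with mismatch when someone uses its absence to reject a site. On RNA004, some fully modified synthetic positions produce hardly any C calls although Dorado detects them. That behaviour differs between labs, and before interpreting a quiet position I would check both signals at known sites in our own run.

This position is far from quiet. Its C fraction would be many times that of the unmodified transcript, with plenty of reads behind it. The control accounts for ordinary basecalling errors in this sequence, and the genomic DNA excludes a variant. Whatever makes other pseudouridines give little mismatch, it does not weaken a large excess where one appears.

The usual reading therefore holds. I will give the C fractions for the sample and the control, with their read counts and the genotype. I will describe 45% as a mismatch rate, since it does not measure the share of molecules modified, and cite it alongside the chemical map as evidence for modification.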